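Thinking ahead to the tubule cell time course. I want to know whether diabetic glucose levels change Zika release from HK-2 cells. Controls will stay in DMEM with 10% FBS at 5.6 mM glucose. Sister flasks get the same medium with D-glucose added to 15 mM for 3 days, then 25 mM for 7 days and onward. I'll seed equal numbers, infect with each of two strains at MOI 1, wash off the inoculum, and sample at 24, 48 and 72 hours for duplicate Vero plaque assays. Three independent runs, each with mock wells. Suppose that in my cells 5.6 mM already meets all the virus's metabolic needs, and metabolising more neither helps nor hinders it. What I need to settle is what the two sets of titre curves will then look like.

Going from 5.6 to 25 mM glucose also adds about 19 mOsm/L, so the two arms differ in osmolarity as well as fuel. To change virus yield, that would have to stress the cells enough to disturb protein synthesis, secretion or survival during infection. But it is only a rise of roughly 6% in a medium already above 300 mOsm/L, and it brings the glucose to the level of ordinary high-glucose DMEM. Cells correct their volume within minutes to hours and adjust their osmolytes over a day or two. Mine get the increase in two steps and spend a week at the final level before seeing virus. Any remaining osmotic effect should be well below the roughly twofold scatter of plaque titres.

If the extra glucose makes no metabolic difference to the virus, then with equal cell numbers and the same MOI, the normal and high-glucose curves should essentially overlap for each strain. MOI 1 nominally infects about 63% of cells, fewer if HK-2 cells are less susceptible than the Vero cells used for titration. I expect progeny by 24 hours, a rise to 48 hours, and a smaller rise or plateau by 72 hours. The two strains may differ in speed or peak titre, but each should follow its own course in both media, with small gaps of no consistent direction across the three runs. Mock wells should give no plaques.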